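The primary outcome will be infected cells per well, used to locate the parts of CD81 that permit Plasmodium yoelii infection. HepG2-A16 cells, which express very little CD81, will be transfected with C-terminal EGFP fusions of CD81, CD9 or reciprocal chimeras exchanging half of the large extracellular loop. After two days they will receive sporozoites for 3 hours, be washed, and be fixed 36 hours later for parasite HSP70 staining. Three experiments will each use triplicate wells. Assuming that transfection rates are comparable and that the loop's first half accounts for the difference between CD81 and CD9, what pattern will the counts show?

Your assay relies on a host cell that lacks CD81 but supplies everything else the parasite needs. P. yoelii naturally infects rodent hepatocytes, so a human hepatoma line could in principle be missing another requirement. However, CD81 expression makes HepG2-A16 permissive to this species. By 36 hours, developing liver forms should also be easy to distinguish from leftover sporozoites.

EGFP tagging assumes that the tagged end is dispensable for the function being measured. Here the tag sits in the cytoplasm, across the membrane from the exchanged loop, and both tetraspanins generally reach the surface as fusions. To mislead you, it would have to disable CD81, which your positive control would reveal, or selectively impair one chimera, which is unlikely with a shared tag and such similar folds. Surface staining would confirm that an inactive chimera is properly displayed.

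You should see high counts with CD81 and with the chimera whose first half of the loop comes from CD81, although the two need not be identical. CD9 and the chimera whose first half comes from CD9 should stay near the low untransfected background. Infection will follow the origin of the first half, whichever protein supplies the rest.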